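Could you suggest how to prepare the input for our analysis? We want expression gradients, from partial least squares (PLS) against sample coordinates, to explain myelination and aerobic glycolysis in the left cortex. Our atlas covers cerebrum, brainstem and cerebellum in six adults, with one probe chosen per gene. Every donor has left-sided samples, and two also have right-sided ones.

The sparse right hemisphere is the usual concern, but your maps are left-sided, where every donor contributes.

What matters more is that your data extend well beyond the territory you want to explain. It is tempting to trim them to match, yet large differences between territories probably reveal spatial axes that are hard to make out inside a homogeneous one. Cortex is fairly homogeneous, so trimming to it risks gradients that undersell expression's relationship with both maps.

Put the whole brain into the PLS, however different the cerebellum looks. Correct for donor across all structures at once, since normalizing each separately erases the useful contrasts. Use standardized (|x|, y, z) coordinates, choose the component count by repeated tenfold cross-validation, and refit on everything. Pick out cortical samples only for interpolating the scores onto the surface. Support for this comes from one atlas, so also fit cortex alone and bootstrap the R² difference for each map.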